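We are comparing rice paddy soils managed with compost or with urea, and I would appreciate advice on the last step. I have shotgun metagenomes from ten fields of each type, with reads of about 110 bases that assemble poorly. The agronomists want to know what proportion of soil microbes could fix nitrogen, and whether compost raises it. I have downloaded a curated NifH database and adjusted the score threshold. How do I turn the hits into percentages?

Count nifD and nifK as well before you quote a percentage. Molybdenum nitrogenase needs all three genes, and short reads from related proteins, such as those of bacteriochlorophyll synthesis, can resemble nifH. A standard marker can run around tenfold above its obligate partner and trend against it despite a clean database and adjusted threshold. I cannot say how large the gap is in your soils, so measure it.

Check co-occurrence and copy numbers in reference genomes. For each gene, take hits ÷ length ÷ mean copies per carrier, and divide by the mean hits ÷ length of several universal single-copy genes. Multiply by 100.

The three percentages should be close within each field, come from the same taxa, and respond to compost in the same direction. Set aside lineages that are abundant for one gene but absent for another, check their reads against a general protein database, and see whether recalculating closes the gap.

Tell the agronomists that compost fields have more fixation potential only if all three agree. Failing that, give them every value and tentatively favor the lower ones with believable taxonomy, bearing in mind that sparse references can undercount a gene.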